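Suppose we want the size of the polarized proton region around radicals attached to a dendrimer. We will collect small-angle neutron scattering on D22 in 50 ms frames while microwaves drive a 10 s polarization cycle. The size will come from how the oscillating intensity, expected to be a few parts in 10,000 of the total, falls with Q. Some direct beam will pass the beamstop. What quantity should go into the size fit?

Start with what frame k contains. This crossed-wire detector adds a frame-locked modulation, approaching one part in a thousand in leaked spots and likely spreading into low Q. Model the resulting background as an additive term a:

I(Q,k) = I₀(Q) + p(Q,k) + a(Q,k).

Here p is the polarization signal. Both p and a repeat, so summing cycles preserves their ratio. Subtracting the cycle mean gives

Z = (p − ⟨p⟩) + (a − ⟨a⟩).

The background remains and can distort the fitted size. Dividing by a spot proportional to 1 + ε(k) adds approximately −I₀ε(k) everywhere, so minimize leakage and never normalize by an unchecked spot.

Now measure matched solvent with identical microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. Check that it reproduces the spot modulation. Assuming a stable detector and the same a on a common scale,

Z(sample) − Z(blank) = p − ⟨p⟩.

The projections C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), over M = 200 frames, are linear and subtract likewise.

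This gives a workable correction, without demonstrated superiority over fitting the background. Fit the size to the sample-minus-blank C and S.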